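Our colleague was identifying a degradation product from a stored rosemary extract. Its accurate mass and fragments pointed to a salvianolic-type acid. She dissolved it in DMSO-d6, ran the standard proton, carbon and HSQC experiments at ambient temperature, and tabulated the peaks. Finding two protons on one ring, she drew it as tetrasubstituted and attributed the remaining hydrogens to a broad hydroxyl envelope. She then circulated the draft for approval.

The ring assignment is premature, because her table gives only the smallest possible number of C–H protons. Such acids can show mostly sharp lines while an aromatic or oxymethine signal is too broad to see. The corresponding carbon may also be invisible, so agreement among her three spectra does not settle the matter. Calling the remainder hydroxyls conceals any deficit.

She should recalculate formula H minus observed C–H minus independently supported exchangeable H, and check for unpartnered meta couplings. Most importantly, she should mix a few microlitres of D2O into the original sample, repeat the proton spectrum and add any newly visible C–H peaks to her tally, however broad. Few examples of this recovery are documented, so her own before-and-after overlay is the test.

Any carbons or correlations still absent call for HSQC and HMBC at about 328 K, followed by methanol-d4 or acetone-d6 if necessary. Once the atoms and couplings are all accounted for, she can redraw the rings and establish their links by HMBC and, where needed, NOESY.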